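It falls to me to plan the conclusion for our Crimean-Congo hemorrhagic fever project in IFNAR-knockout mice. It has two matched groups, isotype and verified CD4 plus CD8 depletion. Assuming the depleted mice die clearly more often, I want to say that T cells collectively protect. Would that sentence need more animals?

The danger comes when double depletion barely changes survival and someone dismisses T cells. In this infection, mice missing both subsets can outlive mice missing one, though labs' findings diverge and each model needs its own check. My sentence, however, rests on a clear rise in deaths, so the protective effect would already be visible. Single depletions could show how the subsets share the work, but could not erase that effect. Given that outcome, I will report collective protection with its confidence interval and request no more mice.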